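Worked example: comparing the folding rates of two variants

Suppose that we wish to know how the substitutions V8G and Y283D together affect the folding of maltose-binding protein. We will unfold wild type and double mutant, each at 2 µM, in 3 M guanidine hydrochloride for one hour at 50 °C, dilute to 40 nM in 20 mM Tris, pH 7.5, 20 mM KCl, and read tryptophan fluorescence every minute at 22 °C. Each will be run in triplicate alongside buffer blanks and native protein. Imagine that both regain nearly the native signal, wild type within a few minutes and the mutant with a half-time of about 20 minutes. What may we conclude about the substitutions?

Tryptophan fluorescence responds to the surroundings of the indole rings, and in maltose-binding protein it rises as they become buried in the native structure. Neither substitution adds or removes a tryptophan, and comparison with each variant's own native signal allows for differences in brightness. Recovery to nearly that level is therefore good evidence of refolding.

One alternative is that the mutant forms reversible aggregates, so that the slow rise reflects escape from them. To account for the result, these would have to hold most of the protein for tens of minutes. At only 40 nM, association is strongly disfavoured, and nearly complete recovery argues against appreciable irreversible loss. The fiftyfold dilution leaves 60 mM guanidine hydrochloride, which is the same for both proteins and far below the unfolding range. Slow folding of individual molecules is much the likelier explanation, and an unchanged half-time at a few-fold different protein concentration would confirm it.

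Photobleaching or adsorption to the cuvette could also distort such a dilute sample. Both would generally lower the signal, however, and would show up in the native controls. Neither would produce a slow rise to the native level in just one variant. If the substitutions had no effect on folding, the two normalised curves would coincide, with both complete within a few minutes.

The conclusion is that V8G and Y283D together markedly slow refolding under these conditions while leaving the protein able to reach a native-like state in high yield. A 20-minute half-time corresponds to an apparent rate constant of about 0.035 per minute if the curve is a single exponential. The slowing is roughly twentyfold or more if the wild-type half-time is a minute or less, although readings a minute apart define that rate only loosely. The experiment does not apportion the effect between the substitutions or establish their effect on equilibrium stability.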